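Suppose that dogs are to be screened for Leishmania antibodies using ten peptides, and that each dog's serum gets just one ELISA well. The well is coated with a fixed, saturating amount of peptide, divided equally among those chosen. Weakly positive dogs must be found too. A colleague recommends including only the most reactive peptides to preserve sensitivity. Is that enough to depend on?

A total T divided among N peptides supplies T/N of each, so every addition takes material from the rest. In practice, mixtures usually read below a serum's best peptide, and some positives disappear. Spending T on the strongest peptides limits the misses without guaranteeing full coverage, and laboratories' results vary. Hence test about 15 positive dogs, including weak and single-peptide responders, both ways with identical detection. Give each format its own cutoff from negatives at equal specificity, and count the dogs lost. Adopt the mixture only if it retains the weak positives, both here and in an independent set.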